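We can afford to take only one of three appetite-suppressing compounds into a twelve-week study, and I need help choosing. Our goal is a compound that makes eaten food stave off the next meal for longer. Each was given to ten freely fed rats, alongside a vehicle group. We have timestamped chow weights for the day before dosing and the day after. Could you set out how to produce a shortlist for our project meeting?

Most people would first rank the compounds by interval divided by meal size. That rewards anything that shrinks meals, since baseline waiting and delay from food still in the gut get charged to a smaller portion. You could advance the wrong compound.

Base the ranking on reconstructed fullness. For each rat, start at zero after a long pause on the predosing day and step through the meals:

fullness = max(0, √(previous meal-end fullness) − k × gap/2)² + grams eaten

The gap is the time since eating stopped. Use one k throughout, chosen to best predict held-out vehicle intervals.

Pair every complete postdose interval with fullness at its start. Fit `interval ~ fullness * compound + (1 | rat)` separately for light and dark, carrying fullness across the boundary. Favour compounds with steeper slopes than vehicle and longer predicted intervals at matched fullness. A higher intercept alone indicates more baseline waiting.

Check that the order survives at 0.5 and 1.5 times k. Finally, measure your leading candidate's effect on gastric emptying, because persistent slowing can mimic greater sensitivity to fullness.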